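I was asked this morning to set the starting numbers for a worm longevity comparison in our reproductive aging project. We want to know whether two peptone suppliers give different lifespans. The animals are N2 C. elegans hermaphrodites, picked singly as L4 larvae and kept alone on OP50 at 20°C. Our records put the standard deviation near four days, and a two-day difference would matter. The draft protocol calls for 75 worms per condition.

Do I need a large allowance for exclusions? I would with spermless females such as fog-2. Left unmated, over half of those can rupture at the vulva, although very few desiccate. Even a day with males replaces that loss with internal hatching in about half. For either group I would expect only 40–45% to die of old age, and would check that with a full-length pilot, since labs disagree.

But these are self-fertile wild-type animals that never meet a male. They have sperm of their own, and usually exhaust it before egg laying declines. Neither reason for heavy losses applies, so the usual allowance of about a tenth is appropriate.

For 80% power at two-sided 5% significance, I need 16 × (4 / 2)² = 64 age-related deaths per condition. Dividing by 0.9 and rounding up gives 72, which the draft already covers.

I will go ahead with 75, log the day and cause of each loss, and censor in the normal way. The final tally will show whether my allowance held.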